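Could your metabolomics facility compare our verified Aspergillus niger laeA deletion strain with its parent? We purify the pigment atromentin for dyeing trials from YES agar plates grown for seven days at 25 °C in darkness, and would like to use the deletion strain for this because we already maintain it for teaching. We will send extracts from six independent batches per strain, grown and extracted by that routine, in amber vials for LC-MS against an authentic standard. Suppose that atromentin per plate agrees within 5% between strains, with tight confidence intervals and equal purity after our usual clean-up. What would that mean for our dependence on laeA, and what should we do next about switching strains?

Yes, we can run that comparison. Since LaeA regulates many fungal secondary metabolites, equal yields might seem surprising, but its influence varies with the pathway and the growth conditions. What matters is whether anything could make your two strains look alike when they really differ.

Mistaken identity of the strain is unlikely because the deletion is verified. Mistaken identity of the pigment is addressed by matching retention time and mass to the authentic standard. Detector saturation or ion suppression could distort a comparison, but ordinary quantitative LC-MS practice covers those, and equal purity after clean-up gives no hint of a hidden difference. Amber vials limit light damage, and six independent batches with tight intervals would show real agreement, rather than a failure to detect a difference through noise.

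The deletion could alter growth or sporulation, so equal pigment per plate need not mean equal production per gram of fungus. However, you harvest plates, which makes yield per plate the right measure. It could also change other metabolites, but you purify the atromentin, and the supposed result shows that your clean-up delivers equally pure material from both.

Finally, the strains might diverge on another medium, in light or at an earlier harvest. That would limit a general claim about how the pathway is regulated. It does not affect your decision, because the samples come from exactly the growth and extraction routine you intend to keep using.

That result would mean you do not need laeA to obtain your usual atromentin yield and purity on YES agar after seven days at 25 °C in darkness. I would be confident in that conclusion. Switch to the deletion strain for your dyeing trials and carry on with your existing routine.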